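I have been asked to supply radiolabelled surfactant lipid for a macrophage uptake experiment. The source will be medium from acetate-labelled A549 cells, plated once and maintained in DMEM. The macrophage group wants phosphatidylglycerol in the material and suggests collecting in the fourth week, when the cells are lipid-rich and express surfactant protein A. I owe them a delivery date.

Their uptake measurement depends on what my cells are still making. By day 25, phosphatidylglycerol synthesis will be nearly gone, and I could be supplying membrane debris. Stalled growth, fat stores and returning surfactant protein A accompany that deterioration, so I cannot schedule by them.

Secretion per protein is best around day 7, but phosphatidylglycerol favours going earlier. I will label separate dishes for 48 hours ending on days 4 and 7. Since those timings are approximate, I will check viability and secreted phosphatidylglycerol counts per milligram of cell protein before choosing a batch.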